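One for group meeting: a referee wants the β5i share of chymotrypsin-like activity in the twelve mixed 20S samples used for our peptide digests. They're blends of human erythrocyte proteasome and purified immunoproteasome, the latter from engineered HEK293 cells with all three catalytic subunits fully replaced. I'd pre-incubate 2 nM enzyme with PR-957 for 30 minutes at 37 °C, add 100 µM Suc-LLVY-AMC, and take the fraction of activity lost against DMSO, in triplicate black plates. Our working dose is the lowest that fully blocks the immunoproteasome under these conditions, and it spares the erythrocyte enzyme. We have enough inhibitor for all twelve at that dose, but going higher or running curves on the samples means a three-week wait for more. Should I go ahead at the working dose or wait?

We need a dose that removes all the β5i activity and leaves constitutive β5 alone. With too little PR-957, surviving β5i makes us underestimate its share. With too much, we start inhibiting β5 and overestimate it. Our working dose has already been shown to lie between those failures, using the two enzymes that make up the blends. Going higher cannot improve on complete inhibition and could cost us selectivity.

Could that window move in a mixture? PR-957 is irreversible, so time and temperature matter as much as concentration, but we are keeping the conditions under which the dose was established. Depletion is no more convincing. At 2 nM total proteasome, we have at most 4 nM β5i sites, no more than in the pure immunoproteasome that was fully blocked. The erythrocyte enzyme is spared, so its β5 sites cannot be consuming much inhibitor. Adding substrate afterwards won't reverse the covalent block either.

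We might also worry about intermediate proteasomes, whose mixed subunits could behave differently from either standard. But our immunoproteasome is fully replaced, and assembled 20S particles should not exchange catalytic subunits on blending. Other sites can cleave Suc-LLVY-AMC to a small extent, yet the pure immunoproteasome leaves no appreciable resistant activity that we could mistake for constitutive β5. PR-957 can also reach β1i as the dose rises, which is another reason to stay at the lowest effective dose.

Finally, β5i and β5 need not turn over this substrate equally fast, so the fraction lost need not equal the fraction of immunoproteasome particles. That would matter if we were reporting composition. The referee asked for the share of chymotrypsin-like activity, which is what we measure, with 100 µM Suc-LLVY-AMC as the defining substrate. Full curves would spend three weeks locating a plateau that the pure enzymes have already located for us.

I'm confident we should go ahead with all twelve at the working dose and report the fraction lost against DMSO as the β5i share.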